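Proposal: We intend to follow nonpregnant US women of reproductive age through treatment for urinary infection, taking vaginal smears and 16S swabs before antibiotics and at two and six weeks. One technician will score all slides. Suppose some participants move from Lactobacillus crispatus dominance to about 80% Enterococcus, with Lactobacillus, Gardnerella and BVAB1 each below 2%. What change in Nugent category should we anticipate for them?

Review: The question assumes that a large movement on one instrument must register on another. Yet one of these reports shares of a total, while the other counts a few selected cell shapes. Such measures can track each other across common specimens and part company when something outside the counting scheme takes over.

Enterococcus is such an organism. Adding up points would take these participants from low to intermediate, since they lose their lactobacilli. You would probably overpredict the change, and might read a steady score as evidence that the original community had survived treatment.

The likeliest category is 0–3 both before and after. Enterococcus-dominated samples, like Staphylococcus-dominated ones, most often score low even though Lactobacillus reads are scarce. A few remaining rods might explain it, because just one to four per field give a score of 2 when other scored forms are absent, but the cause is untested.

Base the forecast on observed scores for each subtype. Assign every visit against the same VALENCIA centroids, keeping IV-C2 distinct, and tabulate subtypes against scores read without knowledge of the sequencing. This will also show whether the expectation holds just after antibiotics. Count women as well as visits, and where the methods disagree, have the technician revisit the slide and record rods and cocci separately.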